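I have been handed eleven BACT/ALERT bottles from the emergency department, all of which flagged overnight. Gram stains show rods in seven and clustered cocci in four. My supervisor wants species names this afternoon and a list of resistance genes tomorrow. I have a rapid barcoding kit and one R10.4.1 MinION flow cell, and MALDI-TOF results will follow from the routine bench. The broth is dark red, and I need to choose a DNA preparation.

The colour tempts me to get rid of the blood cells first, but the bacteria have been multiplying all night. Only around 30–40% of the bases should be human. With host fraction h, flawless depletion multiplies microbial output by 1/(1−h), so I would gain about 1.6-fold at best. In exchange, I could get a dirty extract that kills my only flow cell. That harm is not certain, but I have no need to risk it.

I will put 1–1.5 mL from each bottle straight into the QIAamp BiOstic Bacteremia protocol, which removes inhibitors, with no preliminary spin, lysis or wash. A blank will take the twelfth barcode.

After fluorometry I will read both absorbance ratios. Any bottle's extract under 2.2 for A260/230, or under 1.8 for A260/280, gets a 1.8× AMPure XP cleanup and stays out of the pool if it fails again.

Then I will barcode 200 ng each, watch pore survival, and discard human reads by alignment. Species should emerge within about an hour, and I will run overnight toward 25× coverage for resistance genes, which susceptibility testing must still back up.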